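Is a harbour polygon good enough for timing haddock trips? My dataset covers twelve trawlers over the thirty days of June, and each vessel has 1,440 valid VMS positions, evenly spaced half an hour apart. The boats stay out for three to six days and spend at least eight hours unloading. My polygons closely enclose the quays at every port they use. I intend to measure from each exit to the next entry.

Yes, go ahead. Polygons merge or mistime trips when units stop reporting around a port call, and then the call has to be inferred from distance, speed and gap length. Your 1,440 positions are exactly thirty days of 48 reports, so nothing is missing. Every eight-hour stop will leave about sixteen records at the quay.

Cut the tracks at exits and entries as you planned. With such tight polygons there is little travel to the dock to add. Allow about an hour of timing uncertainty per trip, which is small for voyages lasting days.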